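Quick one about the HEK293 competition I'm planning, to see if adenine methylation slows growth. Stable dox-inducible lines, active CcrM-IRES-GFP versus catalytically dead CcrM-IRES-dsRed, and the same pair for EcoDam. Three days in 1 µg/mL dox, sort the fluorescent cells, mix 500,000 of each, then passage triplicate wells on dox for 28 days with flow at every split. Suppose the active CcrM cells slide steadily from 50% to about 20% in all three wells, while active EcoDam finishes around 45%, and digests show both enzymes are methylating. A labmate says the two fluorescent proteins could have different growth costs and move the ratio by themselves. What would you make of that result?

A small fluorescent protein cost could add up over 28 days, so let's see how big it would have to be. Going from 50% to 20% takes the green-to-red ratio from 1 to 0.25, a disadvantage of roughly 5% per day. If GFP versus dsRed did that, your EcoDam competition should slide similarly, since it has the same colours in the same arrangement, with the same dox and sorting. Its ratio only falls to about 0.82, or under 1% per day.

Even if you blame all of that drift on the colours, CcrM is left with roughly a threefold depletion. For your labmate's explanation to work, active EcoDam would need a growth benefit that happened to cancel a large GFP cost, or reporter levels would have to differ greatly between the pairs, and nothing you describe suggests either.

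I'd conclude that CcrM's methyltransferase activity reduces the cells' net growth, by roughly 4–5% per day, while EcoDam has little effect despite also methylating their DNA.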